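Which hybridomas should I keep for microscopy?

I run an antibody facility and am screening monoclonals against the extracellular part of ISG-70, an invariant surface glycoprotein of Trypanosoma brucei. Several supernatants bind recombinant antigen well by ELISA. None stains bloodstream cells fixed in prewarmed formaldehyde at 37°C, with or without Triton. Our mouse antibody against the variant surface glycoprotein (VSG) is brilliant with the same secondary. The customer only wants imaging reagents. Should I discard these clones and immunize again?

Discarding them now could cost you good antibodies, because your slides may be unable to give a positive. ISG-70 sits beneath the VSG coat. At 37°C, formaldehyde seems to tie the mobile VSG molecules together over it, whereas cold fixation preserves gaps. Triton takes out lipids without breaking those ties. VSG itself stains at either temperature, so your control cannot detect the problem.

Make new slides, taking care that the cells are already cold when the fixative goes in.

1. Cool the centrifuge to 4°C. Put 6% paraformaldehyde on ice, along with PBS at pH 7.5 containing 10 mM glucose and 40 mM sucrose. Don't omit the glucose, since energy-starved cells can shed VSG.
2. Take the culture from the incubator and immediately add five volumes of the ice-cold buffer.
3. Spin at 4°C, discard the supernatant and wash once more in the cold to clear the serum.
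4. Resuspend gently in ice-cold buffer. Mix in an equal volume of cold fixative to reach 3%, and keep at 0°C for 10 minutes. Room temperature is not a safe compromise.
5. Wash twice, ideally cold, and let the cells attach to poly-lysine slides.
6. Block for one hour in 5% BSA with 0.1 M methylamine, then apply your supernatants and secondary. All of this step can be at room temperature.

Test each clone on cold-fixed and warm-fixed cells, with and without 0.1% Triton, at one exposure setting. Include VSG, which should stain in all four conditions, and tubulin, which should need detergent. If possible, borrow a proven ISG-70 antibody, which should need cold fixation but no detergent. Keep clones that match that last pattern, and check their specificity on a null mutant if one is available.

The mechanism is inferred from limited imaging, and individual antibodies may differ, so let this rescreen decide.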